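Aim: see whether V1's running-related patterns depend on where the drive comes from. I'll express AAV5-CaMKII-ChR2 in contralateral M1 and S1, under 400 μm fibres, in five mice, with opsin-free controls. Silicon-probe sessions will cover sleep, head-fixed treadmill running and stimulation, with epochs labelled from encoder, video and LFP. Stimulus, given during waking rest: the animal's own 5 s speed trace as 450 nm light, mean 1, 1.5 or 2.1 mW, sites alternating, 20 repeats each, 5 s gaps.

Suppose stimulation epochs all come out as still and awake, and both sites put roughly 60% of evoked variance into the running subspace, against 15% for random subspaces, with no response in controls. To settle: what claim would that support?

Stimulating M1 or S1 could make the mouse move, so that V1 merely reports real movement. To place 60% of evoked variance in the running subspace, however, movement would have to be substantial and recur on many trials. The encoder and video would detect that, and every epoch is still and awake. Unseen twitches are a poor explanation for so large an effect.

Light delivery could also distort the drive. A 400 μm fibre has a face of about 0.126 mm², giving mean irradiances of roughly 8, 12 and 17 mW/mm², against roughly 1 mW/mm² needed to activate ChR2. Channels near the tip may approach saturation, although brighter light recruits deeper cells. ChR2 partly desensitises within tens of milliseconds and recovers over seconds to tens of seconds, while alternation gives each site 15 s of rest. These effects could compress the speed waveform, but the measurement concerns which neurons change together, so faithful playback is unnecessary. Heating should be a few tenths of a degree, and the silent controls argue against both heat and visible light as causes.

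The remaining issue is how independent the two inputs are. M1 and S1 are interconnected, and either could reach the opposite V1 through shared cortical, thalamic or arousal pathways. A few synapses take tens of milliseconds, easily accommodated within 5 s. Convergence is therefore plausible, which limits conclusions about where the pattern is formed without undermining the observed overlap.

The result would support the claim that V1's running-related patterns do not require running and are not specific to one stimulated source: either site recruits them at about four times the random expectation. This fits a circuit that channels different inputs into preferred patterns. It would not establish that this circuit lies within V1, that every input behaves alike, or that the remaining 40% is shared between sites.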